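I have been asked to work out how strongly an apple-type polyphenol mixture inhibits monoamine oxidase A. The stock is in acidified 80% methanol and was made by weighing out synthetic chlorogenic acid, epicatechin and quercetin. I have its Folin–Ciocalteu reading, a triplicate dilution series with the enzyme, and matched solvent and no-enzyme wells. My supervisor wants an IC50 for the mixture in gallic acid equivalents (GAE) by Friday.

A curve like this records the combined effect of everything in the tube, while the concentration axis counts only what responds to the Folin reagent. So I need to think about what went into the tube.

Had it come from apple flesh, I would expect protein too. Substantial thaumatin-like protein survives acidified methanol and centrifugation, giving a clear Coomassie band near 33 kDa, and the isolated protein fraction inhibits monoamine oxidase A. I would then run SDS-PAGE, separate the extract by gel filtration and assay the fractions before crediting the polyphenols.

But this stock was weighed out from synthetic compounds. No fruit tissue ever touched it, so there is no fruit protein to find, and the ordinary analysis is right.

I will subtract the no-enzyme backgrounds, express each rate as a percentage of the solvent control, and fit a four-parameter logistic curve against log GAE concentration. On Friday I will hand over the IC50 and its confidence interval as the potency of this defined polyphenol mixture.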